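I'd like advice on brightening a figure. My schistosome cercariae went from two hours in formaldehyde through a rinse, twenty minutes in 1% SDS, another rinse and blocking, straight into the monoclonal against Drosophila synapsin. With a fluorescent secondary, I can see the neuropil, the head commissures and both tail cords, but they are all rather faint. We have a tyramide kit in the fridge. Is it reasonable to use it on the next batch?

Yes, go ahead and amplify. After the primary and its washes, apply peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop in fluorescein tyramide at 1:50.

Faint synapsin suggests epitope loss when larvae have been exposed to Proteinase K, and amplification cannot restore a destroyed target. Yours never met a protease, and the expected anatomy is present, so treat this as ordinary low signal and keep your preparation. The reported benefit is qualitative, so include unamplified and no-primary tubes to judge the gain and background.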